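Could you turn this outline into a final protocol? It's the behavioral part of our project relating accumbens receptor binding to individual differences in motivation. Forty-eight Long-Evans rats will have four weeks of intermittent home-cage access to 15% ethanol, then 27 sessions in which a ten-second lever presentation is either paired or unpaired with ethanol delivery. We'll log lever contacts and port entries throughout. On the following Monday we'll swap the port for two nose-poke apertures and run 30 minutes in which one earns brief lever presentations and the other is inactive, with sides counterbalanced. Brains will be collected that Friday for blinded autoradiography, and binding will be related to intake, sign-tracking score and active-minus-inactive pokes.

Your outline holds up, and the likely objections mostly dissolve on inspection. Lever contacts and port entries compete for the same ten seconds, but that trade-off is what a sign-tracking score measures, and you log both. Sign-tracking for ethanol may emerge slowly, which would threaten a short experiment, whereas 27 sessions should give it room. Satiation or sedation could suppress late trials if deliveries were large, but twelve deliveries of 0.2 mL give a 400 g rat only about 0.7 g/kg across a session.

The nose-poke score is less secure. Intake and sign-tracking get weeks to develop, so will one encounter with a new task capture each rat's preference? Extinction would seem to favor the first session, and only experimental results have suggested otherwise. With ethanol cues, preference may not appear until the second, third or fourth test, sometimes only in sign-trackers. The evidence is thin and laboratories differ, so check your own time course.

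For the final protocol, keep the four drinking weeks and 27 training sessions, with 24 paired and 24 unpaired rats matched on intake. Identify sign-trackers, then test daily from Monday through Thursday without ethanol, for 30 minutes from the first active poke. Counterbalance sides across rats. The first three active pokes each earn 2.5 seconds of lever, followed by a variable-ratio 2 schedule.

Analyze group, aperture and session together, with a planned sign-tracker comparison. Collect coded brains on Friday, and relate binding within groups to intake, sign-tracking and mean active-minus-inactive pokes over tests two to four.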